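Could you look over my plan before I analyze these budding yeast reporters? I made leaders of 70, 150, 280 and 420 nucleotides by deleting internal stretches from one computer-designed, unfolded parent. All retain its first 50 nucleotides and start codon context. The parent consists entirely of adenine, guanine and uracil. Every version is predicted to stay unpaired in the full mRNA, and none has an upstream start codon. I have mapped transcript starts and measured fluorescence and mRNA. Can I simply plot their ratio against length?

Yes, go ahead. Leaders designed to avoid folding can overstate the cost of length when they accumulate repressive cytosine-rich motifs. Your parent contains no cytosine, so neither it nor any deletion junction can carry them. Your deletions also leave the region that recruits ribosomes unchanged.

Subtract background fluorescence, divide by reporter mRNA for each biological replicate, and express the values relative to the 70-nucleotide construct. Plot these against length with their uncertainty. You can read the trend as the length dependence of this series under your growth conditions, with no need to rebuild it.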